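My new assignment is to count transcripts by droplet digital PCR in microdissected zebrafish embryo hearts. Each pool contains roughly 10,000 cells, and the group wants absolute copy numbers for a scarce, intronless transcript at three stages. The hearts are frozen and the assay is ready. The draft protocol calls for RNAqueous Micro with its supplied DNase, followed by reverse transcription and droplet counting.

I should switch to RNeasy Plus Micro and verify DNA removal before counting. Droplets count genomic copies as transcripts here. At low input, the gDNA Eliminator column removes nearly all DNA, whereas RNAqueous's DNase can leave some that survives even redigestion.

Evidence is limited to whole embryos, so I will test 2 ng of heart RNA by no-RT qPCR, with water controls, targeting a genomic reference amplicon and a more sensitive multicopy repeat. Weak repeat signal alone means traces. If both amplify, I will add heat-labile double-strand-specific DNase and retest.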